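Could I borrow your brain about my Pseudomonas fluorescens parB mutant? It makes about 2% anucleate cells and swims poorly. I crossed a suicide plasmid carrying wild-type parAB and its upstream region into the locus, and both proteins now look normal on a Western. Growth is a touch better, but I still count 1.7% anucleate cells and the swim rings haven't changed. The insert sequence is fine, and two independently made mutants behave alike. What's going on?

My best bet is that you need the second crossover to restore the native locus. A single crossover adds good parAB but keeps the mutant allele and inserts a whole vector beside it, so segregation and swimming can both stay defective despite a normal Western. Two matching mutants make a chance secondary mutation unlikely, and 1.7% versus 2% is no convincing change unless you counted many thousands of cells.

The exact cause is uncertain, but I'd consider these, in order:

1. The duplication upsets expression or is unstable. ParA and ParB work as partners, and too much or too little of either disturbs segregation. You probably have two parA copies to one parB, and a Western can miss a modest imbalance, altered timing or a minority of cells that have lost the plasmid. Check both junctions, blot a dilution series, and patch 100 colonies from an unselected culture for the marker.

2. The mutant allele makes an interfering ParB fragment. If substantial coding sequence remains, its product could disrupt normal ParB complexes while escaping your antibody. Check what the allele could encode and look low on the blot. A nearly complete, in-frame deletion fixes this, and if you already have one, move on.

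3. The lesion or integrated vector disturbs neighboring genes. In Pseudomonas, parAB lies between gidAB and the ATP synthase operon. Polarity could explain poor growth and swimming, though less readily the anucleate cells. Check both sides by RT-qPCR, and remove any resistance cassette.

Before chasing these, resolve the integrant, on 5 to 10% sucrose if the vector carries sacB, and compare wild-type and mutant segregants. Otherwise, repair the locus by fresh allelic exchange. Confirm by PCR and sequencing that the repaired strain has lost the vector, duplication and mutant allele. If it recovers, the defects map to the replaced region, though effects on ParA or neighboring genes remain possible. If verified repair fails, sequence both mutants and their parent for a shared background change. Alongside that, you can integrate the same plasmid into wild type. If this creates the defects, the integration alone is enough to prevent rescue.

For the final comparison, I'd use wild type, mutant, integrant and repaired strain. An unmarked deletion complemented from mini-Tn7 is a useful extra, but may also fail to rescue. Score at least 1,000 cells blind in each of three cultures, with the actual parent harvested at the same density, and at least 5,000 in total to claim full rescue. Test swimming separately.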